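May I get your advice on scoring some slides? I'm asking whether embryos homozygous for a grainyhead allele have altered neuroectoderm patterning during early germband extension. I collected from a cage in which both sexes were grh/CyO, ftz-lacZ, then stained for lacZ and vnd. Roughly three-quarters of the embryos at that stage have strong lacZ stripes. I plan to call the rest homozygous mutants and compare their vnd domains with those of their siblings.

Each parent in this cage passes the marked balancer to half its offspring. Three-quarters of the embryos therefore inherit at least one reporter, and the remaining quarter are grh homozygotes without stripes.

That reading becomes unsafe when eggs come from grh germline clones. Without maternal Grh, ftz-lacZ may go undetected, possibly because Grh supports ftz expression. Such clones also have to be made over FRT GFP and their embryos sorted by hand, since the common 2R ovoD chromosome is lethal over grh.

Your mothers are ordinary heterozygotes, so they supply Grh to every egg, and your striped fraction is what a working reporter predicts. Go ahead with your scoring.

Choose the stage by morphology, measure vnd width with the lacZ channel hidden if possible, and then assign unstriped embryos to the mutant group. Compare them with closely staged siblings from the same staining batch, and report the range of phenotypes. Describe any difference as an effect of zygotic loss, and confirm it with an independent allele.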